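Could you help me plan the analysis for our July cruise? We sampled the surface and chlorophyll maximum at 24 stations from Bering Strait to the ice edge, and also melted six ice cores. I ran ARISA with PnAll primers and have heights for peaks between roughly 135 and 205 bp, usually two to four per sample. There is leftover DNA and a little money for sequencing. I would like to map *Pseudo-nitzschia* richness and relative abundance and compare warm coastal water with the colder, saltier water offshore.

Your priority is to establish which peaks really are *Pseudo-nitzschia*. PnAll primers are also a perfect match to *Fragilariopsis oceanica*, which you should expect in the ice and even in July surface water. With so few species per sample, counting it could raise richness by half or double it. It also multiplies every true proportion by 1 − f, where f is its share of the signal. Since it favors cold, salty water, it could create the very contrast you are testing.

First, measure your instrument's offset with sequenced products and correct all sizes, keeping single-base resolution. An error of a few bases would mislabel species.

Next, sort the corrected peaks using this table.

| Size (bp) | Assignment |
|---|---|
| 142 | *P. pungens* |
| 147 | *P. obtusa* |
| 150 | *P. seriata* or *P. australis* |
| 151 | *P. seriata* |
| 168 | *P. delicatissima* |
| 178 | *P. arctica* (1 bp above prediction) |
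| 180 | *P. granii* (1 bp above prediction) |
| 190 | *F. oceanica*, a non-target |
| Any other | Unassigned, possibly another genus |

For the richness map, count only the named *Pseudo-nitzschia*, scoring the two *P. seriata* genotypes as one species. Give a higher estimate that includes unassigned peaks.

For the abundance map, divide each target's height by that sample's combined target height. A core showing only 190 bp has zero richness and undefined proportions. Map *F. oceanica* and the unassigned peaks separately against total height.

Then redo the coastal and offshore comparison with unassigned peaks in the denominator. Spend your sequencing money on any that change the answer and on confirming your common peaks, with occasional rechecks later. Screening regional diatom sequences for primer matches and product lengths can suggest candidates.

When comparing with published values, match their signal measure, cutoff and denominator, which may include *F. oceanica*. Finally, describe your proportions as ITS1 amplicon shares. Their agreement with cell counts is unverified, and checking it would take microscopy on matched samples.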